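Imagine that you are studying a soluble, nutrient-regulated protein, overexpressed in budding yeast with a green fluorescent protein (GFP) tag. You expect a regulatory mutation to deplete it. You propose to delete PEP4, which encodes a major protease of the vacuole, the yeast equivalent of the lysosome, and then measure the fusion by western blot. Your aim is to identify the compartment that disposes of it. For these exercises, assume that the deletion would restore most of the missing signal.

**Question 1. What would the restored band establish?**

It would establish that Pep4 affects the protein's total abundance. That can happen without any visible delivery to the vacuole. In budding yeast missing the phosphatase Sit4, the overexpressed adaptor Aly2-GFP rebounds strongly upon PEP4 deletion, and it does so in the cytoplasm, with no vacuolar buildup. Should your protein do likewise, the blot would tempt you into an unsupported claim.

**Question 2. Which addition to the plan matters most?**

Look at single cells of four strains: wild type and mutant, each carrying or lacking PEP4. Mark vacuoles with the dye CMAC at 15 μM. Record where the GFP is and how many cells regain it, since extracts average responding cells with the rest.

**Question 3. How do the images direct the remaining work?**

Green vacuoles call for a blot of free GFP, a protease-resistant remnant near 27 kDa, with a tagged, endocytosed transporter as a positive control. Divide free GFP by the sum of free GFP and full-length fusion. If vacuolar digestion explains the depletion, this value should climb in the mutant and sink without Pep4.

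Cytoplasmic recovery calls for measuring mRNA and following decay in 0.1 mg/mL cycloheximide, which halts translation, before claiming stabilization. Compare band mobility too. To test a shift, give 15 μL of lysate 40 units of calf intestinal phosphatase for 1 hour at 37 °C, alongside an enzyme-free sample. If only the enzyme erases the shift, it reflects phosphorylation.

If neither vacuolar signal nor recovery appears, investigate another route, such as the proteasome.

A student asks, "If I do all that, am I bound to find the site?"

No. A small vacuolar pool could go unseen, and cytoplasmic recovery leaves the site unsettled. The work tells you which statement you can defend. Name the vacuole if you see entry and Pep4-dependent GFP release, and otherwise report only that deleting PEP4 raises abundance.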